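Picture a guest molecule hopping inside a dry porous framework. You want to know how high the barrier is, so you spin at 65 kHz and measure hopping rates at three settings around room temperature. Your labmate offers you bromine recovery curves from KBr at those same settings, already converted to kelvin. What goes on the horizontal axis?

Measure both KBr thermometers, and let methanol settle the axis. Recovery times barely respond to temperature here. They can land 10 K from the shift reading and make your span half again too wide, even while tracking the dial.

So reproduce your spinning and flows. Bromine's drift-corrected shift falls 0.025 ppm per kelvin; anchor it at a known temperature, spinning slowly. Sealed neat methanol gives T = 409.0 − 36.54Δ − 21.85Δ² between 180 and 330 K, with peaks Δ ppm apart. Trust it when another span agrees within 2 K. Labs disagree about this effect, so look for yourselves.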